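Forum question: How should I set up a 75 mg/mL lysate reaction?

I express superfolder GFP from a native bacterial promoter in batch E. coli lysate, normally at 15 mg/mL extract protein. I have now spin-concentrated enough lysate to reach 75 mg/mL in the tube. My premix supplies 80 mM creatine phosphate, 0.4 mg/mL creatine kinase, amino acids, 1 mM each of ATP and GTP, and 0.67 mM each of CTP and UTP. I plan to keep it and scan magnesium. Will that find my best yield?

Best answer: Probably not, because the NTP optimum rises with extract concentration. With that premix, five times the lysate may give only about a fifth of your usual protein, and magnesium alone is unlikely to rescue it.

Take the NTPs out of the premix and call your present level 1×. Run 1×, 2× and 3× at both 15 and 75 mg/mL, continuing toward 6× if yield keeps climbing. Your best first guess at 75 mg/mL is 2× with about 14 mM added magnesium. High NTP levels inhibit dilute lysate, so a poor result at 15 mg/mL is no reason to drop them from the concentrated series.

Then scan magnesium around the winner. Count what the lysate carries in, and remember that each 1× adds about 3.3 mM of magnesium-binding nucleotide. Because thick lysate autofluoresces, quantify the fluorescent band from unboiled samples on SDS-PAGE against purified GFP.

Expect to regain much of your normal yield, with little beyond it. These numbers rest on one extract preparation method and one reporter, so confirm the shift on separate days.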